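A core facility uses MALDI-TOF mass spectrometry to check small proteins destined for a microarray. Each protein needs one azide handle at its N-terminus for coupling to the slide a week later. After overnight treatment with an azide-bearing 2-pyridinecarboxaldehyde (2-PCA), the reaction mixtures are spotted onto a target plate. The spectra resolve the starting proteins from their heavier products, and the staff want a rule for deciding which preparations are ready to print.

Most people would first accept any preparation whose main peak has gained one handle. To see why that falls short, consider how the peak arises.

Suppose the terminus is occupied with probability a, and another site independently with probability b. The doubly labeled fraction is ab, while the singly labeled fraction is a(1 − b) + b(1 − a). The second term is misplaced label. If terminal adducts detach faster, double labels decay into wrongly placed single ones, and the spectrum looks cleaner as the sample worsens.

Mechanism cannot guarantee that b is zero, since 2-PCAs can bind persistently away from both the terminus and lysine. Occupancies and decay rates also change with each protein–reagent pair. The procedure follows from this.

1. Because results transfer poorly, test every protein against several 2-PCAs and alternatives, such as a triazolecarbaldehyde and an oxazoline, which also attacks lysine. Termini must be free, and the first two classes cannot cyclize with proline second.
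2. To compare fairly, use 50 µM protein, 100 equivalents of reagent and phosphate at pH 7.5 throughout, allowing 23 hours at 37 °C.
3. To separate transient from persistent adducts, measure before and after dialyzing for 24 hours at 4 °C. Look for suspect 2-PCA products 18 Da above the dehydrated mass, using electrospray if MALDI cannot resolve them.
4. Estimate single-label yield from intensities as I₁/(I₀ + I₁ + I₂ + …), where subscripts count labels. List multiple labeling separately.
5. Persistent I₂ implies that b exceeds zero, so sequence the digested singly labeled material by tandem mass spectrometry or replace the reagent.
6. Because occupancy falls with time, follow storage and printing temperatures for the week, dialyzing to prevent rebinding. Loss equals 1 − (current labeled fraction / initial labeled fraction). For arrays that will meet protein-rich samples, add a challenge with 1,000 equivalents of dipeptide.

Select each protein's reagent by the single terminal handle remaining at use, verified with the actual azide. Too few proteins have been examined to predict how often b matters.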